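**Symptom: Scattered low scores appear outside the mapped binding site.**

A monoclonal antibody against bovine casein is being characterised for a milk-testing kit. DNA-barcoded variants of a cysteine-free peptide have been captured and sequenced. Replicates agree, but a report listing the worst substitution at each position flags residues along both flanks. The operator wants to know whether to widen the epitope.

Check which amino acid produced each low score. In PepSeq, expect a lone cysteine to cost signal at any position, rather than boost it through dimerisation. Other flanking changes can swing scores widely up or down, so the worst substitution is a poor guide to contacts. Calculate the median ratio of flanking cysteine-variant Z to parent Z, and compare it with the ratios for other amino acids. This check matters because the effect has been examined with few antibodies. Flag a position only if most substitutions there abolish binding.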